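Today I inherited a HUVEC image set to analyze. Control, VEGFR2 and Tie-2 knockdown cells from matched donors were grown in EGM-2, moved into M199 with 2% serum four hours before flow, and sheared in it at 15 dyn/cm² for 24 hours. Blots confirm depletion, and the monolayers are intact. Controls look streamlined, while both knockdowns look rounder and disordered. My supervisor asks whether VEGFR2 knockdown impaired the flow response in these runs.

My first thought is whether the perfusion conditions could hide a defect. That happens in EBM-2 with 2% serum, where HUVECs align and elongate despite VEGFR2 knockdown, even though shear activates the receptor there. These cells, however, were sheared in M199, where the requirement shows with or without growth supplements. Growing them in EGM-2 beforehand is fine. The concern does not apply, and the usual comparison will answer the question.

I will trace the VE-cadherin borders of more than 500 cells over at least five fields in each channel and fit an ellipse to every cell. Elongation is the long axis divided by the short axis. I will tabulate it by channel, alongside separate fractions lying parallel and perpendicular to flow, and compare knockdown with control while accounting for donor. Tie-2, which is needed in either medium, is my positive control.

If the numbers bear out the pictures, I will report that VEGFR2 knockdown impaired alignment and elongation under these conditions. I have no reason to request additional flow runs.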